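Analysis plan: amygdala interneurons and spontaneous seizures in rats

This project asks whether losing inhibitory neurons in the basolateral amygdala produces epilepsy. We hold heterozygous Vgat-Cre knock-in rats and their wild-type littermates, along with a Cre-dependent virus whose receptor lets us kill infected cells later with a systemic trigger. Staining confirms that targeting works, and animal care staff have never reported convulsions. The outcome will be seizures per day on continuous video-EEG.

**Primary comparison.** Carrier littermates will be randomized to ablation or control and receive identical surgery. Wild-type rats will be reported separately, since comparing them with ablated carriers mixes genotype with cell loss. A nonsignificant difference between small groups will not be treated as equivalence.

**Rationale.** Heterozygous Vgat-FlpO mice, which carry an insertion at the same gene, can seize after injection and implantation without ablation, even when they seemed normal during handling. Their rates can resemble those found weeks after ablation. That evidence is limited, its cause is unsettled, and it may not apply to rats, so we will measure our own background.

**Controls.** One carrier group will receive receptor virus and saline. Another will receive reporter virus and the trigger.

**Baseline.** After two weeks of recovery, we will record continuously for at least seven days. At r seizures daily, the probability of recording none in T days is exp(−rT), or more with clustering. If events are rare, we will extend the baseline for all groups.

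**Follow-up.** Recording will continue through dosing and for at least four weeks afterward. Weeks will be analyzed separately, because a strong early effect can fade toward background.

**Estimate.** For each rat and week, we will subtract baseline frequency from that week's frequency. The effect is the mean change in ablated carriers minus the mean change in control carriers, reported with a confidence interval. The proportion seizing will be secondary because it may start high.

**Checks.** We will examine whether control rates remain stable and whether baseline frequency predicts the response.

**Interpretation.** Baseline seizures will limit our claim to worsening of epilepsy. Histology will establish cell loss only, and late seizures may partly reflect early prolonged ones. If adequately monitored control carriers remain seizure-free, concern about the line will recede.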